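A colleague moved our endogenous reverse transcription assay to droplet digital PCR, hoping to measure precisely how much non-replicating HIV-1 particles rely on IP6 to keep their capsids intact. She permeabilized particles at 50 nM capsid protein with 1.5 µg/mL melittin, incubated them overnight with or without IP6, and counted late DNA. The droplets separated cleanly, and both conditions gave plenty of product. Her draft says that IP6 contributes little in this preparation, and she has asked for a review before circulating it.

The counts may be accurate, but the conclusion needs a melittin titration behind it. A dose can admit enough nucleotides for DNA synthesis without making the core depend on added IP6. Below about 2.5 µg/mL at this particle input, late DNA can form without the supplement, possibly because remaining membrane protects the core. Digital counting cannot correct this, since it happens before the droplets are made.

She should repeat the experiment as follows.

1. Keep capsid protein at 50 nM in 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium.
2. Test 1, 2.5, 5, 10 and 20 µg/mL melittin, each with and without 40 µM IP6. This pairing matters most. Treat 10 µg/mL as the provisional working dose.
3. Include no-melittin and no-dNTP controls, and incubate for 16 hours at 37°C.
4. Measure early and late DNA. At each dose, divide Poisson-corrected late copies with IP6 by those without it. If the denominator is at the no-dNTP background, report the ratio as a lower bound.
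5. Adopt a dose where the ratio has reached a high plateau and the supplemented yield is still strong.

If unsupplemented late DNA persists, she should first confirm that it requires dNTPs, because leftover plasmid also makes positive droplets. She should then raise melittin. A fall confined to the reaction without IP6 points to insufficient membrane disruption.

The evidence for the low-dose effect is thin and qualitative, and residual membrane has not been shown directly. The boundary may also move with melittin lot, particle concentration and contaminating lipid. Her own titration should therefore set the dose, and the draft should wait for it.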